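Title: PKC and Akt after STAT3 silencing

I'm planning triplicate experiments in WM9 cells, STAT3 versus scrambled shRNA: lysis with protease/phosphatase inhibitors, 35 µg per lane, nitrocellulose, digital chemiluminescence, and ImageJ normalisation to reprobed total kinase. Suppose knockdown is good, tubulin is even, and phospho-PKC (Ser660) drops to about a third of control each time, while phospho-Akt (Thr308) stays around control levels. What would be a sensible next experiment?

Let's follow the phosphate from the cell to the ratio. PDK1 first phosphorylates PKC's activation loop, and Ser660 is then filled during maturation, with help from mTORC2. So we are mainly measuring primed PKC, which needn't mean active PKC. At lysis, the inhibitors protect that phosphate. Unphosphorylated PKC can be degraded or left in the insoluble pellet, but either loss removes it from our denominator, tending to hide a drop in the ratio.

On the membrane, the usual Ser660 antibody recognises several isoforms, so we should check that our total antibody covers the same ones. Otherwise, losing one isoform could look like dephosphorylation. Reprobing can also remove protein or leave old signal, but we wouldn't expect that to favour the same lanes enough to create a threefold difference every time.

Finally, we turn light into a number. Could densitometry mislead us? It could blur a change of 20 or 30 percent, but a repeated fall to a third, with digital capture and even tubulin, is well beyond that. Saturation would generally shrink the difference. Provided the Akt bands are unsaturated, we can read them as showing no large change. That doesn't clear PDK1, because Akt Thr308 also depends on PIP3-driven recruitment and can hold up when PDK1 is partly depleted.

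So we take the PKC decrease as real and ask where STAT3 feeds into its maturation. Next, we compare scrambled control, knockdown and knockdown rescued with shRNA-resistant STAT3. We blot for PDK1, PKC activation-loop phosphorylation, Ser660 and matching total isoforms, adding Akt Ser473 as an mTORC2 readout. If PDK1 and activation-loop phosphorylation fall and recover with rescue, we test whether PDK1 re-expression restores Ser660. If Ser473 falls while PDK1 holds, we pursue mTORC2.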